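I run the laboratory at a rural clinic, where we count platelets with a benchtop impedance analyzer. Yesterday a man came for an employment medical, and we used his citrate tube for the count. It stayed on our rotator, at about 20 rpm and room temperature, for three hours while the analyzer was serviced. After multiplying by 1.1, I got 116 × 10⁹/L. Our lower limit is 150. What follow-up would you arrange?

Start with a new EDTA sample, counted promptly, because he probably has enough platelets. Slow, constant turning makes citrated platelets aggregate, and impedance misses them just as fluorescence does. Expect about a third to disappear from the count over three hours, well beyond the customary 10–20%. His fresh value would be approximately 116 / 0.66, or 175. Report 116 with its handling history, identifying 175 as an estimate. That factor is unverified on your instrument, so check it by counting paired rotated and standing tubes at collection and three hours later.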